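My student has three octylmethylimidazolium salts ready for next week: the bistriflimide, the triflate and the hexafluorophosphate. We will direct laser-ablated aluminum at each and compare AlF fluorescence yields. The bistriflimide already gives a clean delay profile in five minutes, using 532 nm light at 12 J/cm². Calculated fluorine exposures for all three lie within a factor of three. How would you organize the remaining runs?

Organize them by anion, using measured responses. Those similar exposures do not promise similar signals, because changing the anion can shift AlF production by over an order of magnitude.

First, raise the fluence to about 40 J/cm² and retime the bistriflimide reference. Triflate may be unquantifiable at your present setting.

For triflate, assume a signal ratio r of 0.07–0.10. To match the reference's signal-to-noise, average 1/r times longer if signal shot noise dominates, or 1/r² times longer if background does. At the low end, allow factors of about 14 or 200.

For hexafluorophosphate, I have no measured ratio to offer. Run a pilot before scheduling it, and leave room for a signal more than ten times below the exposure estimate.

Bracket every sample with the reference at unchanged fluence, and integrate the delay profiles only until wall-scattered AlF is about to return. This also tests the triflate range, which comes from just one instrument. If anything is weaker than planned, repeat it with another supplier's liquid, checked by proton and fluorine NMR.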